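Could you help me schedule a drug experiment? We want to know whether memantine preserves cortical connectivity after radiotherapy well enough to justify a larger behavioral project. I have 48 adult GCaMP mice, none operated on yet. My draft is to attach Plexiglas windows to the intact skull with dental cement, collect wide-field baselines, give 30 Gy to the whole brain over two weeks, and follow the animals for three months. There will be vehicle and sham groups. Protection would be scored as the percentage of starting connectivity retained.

Move the surgery to after the last fraction. A course like yours can degrade a cemented Plexiglas window. Added background and blur shrink signals, and poorer signal-to-noise weakens correlations, which resembles lost connectivity. Your baselines would precede that damage and your shams would never experience it. Even a fully protective drug could then appear to fail.

1. Randomize age-matched mice to four groups, crossing radiation or sham with memantine or vehicle. Drop the pretreatment imaging.
2. Give 3 Gy on each of ten weekdays with no implant present. Anesthetize shams identically and keep your planned drug schedule. Count the last fraction as day 0.
3. Fit windows in all groups around days 7–14, provided scalp condition and weight allow. That timing is a practical guess and has not been validated.
4. Allow recovery, then spend a week acclimating the mice to head fixation.
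5. Record every group near days 28, 56, and 84. Imaging controls only once would mix treatment with the aging of mice and windows.
6. At each visit, measure raw fluorescence, reflectance, and vessel sharpness at fixed settings.
7. Correct for hemoglobin absorption, then calculate spectra and connectivity. A uniform drop across frequencies suggests optics, while a selective drop above the noise floor favors biology.
8. At each age, calculate the deficit as sham minus irradiated connectivity, separately for vehicle and drug. Protection is the vehicle deficit minus the drug deficit. Base your decision on that estimate and its confidence interval.

If any mice end up irradiated with windows attached, their losses could be optical, neural, or both. Confirm them with electrophysiology or a cohort implanted afterwards.

The evidence for window damage is slim. Its size, mechanism, and dose threshold are unknown, and it may not apply to glass, lower doses, or beams that miss the implant. If you must have individual baselines, first demonstrate that exposed and sham windows stay optically equivalent in living mice for the full three months.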